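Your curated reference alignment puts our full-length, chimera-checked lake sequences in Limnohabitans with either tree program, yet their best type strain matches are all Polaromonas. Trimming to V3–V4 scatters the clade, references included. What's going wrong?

Suspect the reference alignment and labels. Small alignment errors can move these genera, and both programs inherit them. The freshwater tribe Lhab-A2 also appears to mix Limnohabitans with Polaromonas relatives.

Remove all gaps and realign references and queries together with MAFFT, including type strains of both genera, Rhodoferax and Curvibacter. Rebuild unmasked, at full length and V3–V4, and see whether the references split and which part yours join. Scattering that persists in V3–V4 may just be weak signal.

Best matches need not be closest relatives, so also compare identity with Limnohabitans curvus and L. planktonicus over the same span, in case your search omitted them or favoured longer entries.

Check the R-BT065 and Rho-BAL47 probe sites. Within Lhab-A2, Limnohabitans carries both and the Polaromonas relatives neither, though some other Limnohabitans lack R-BT065.

Name a genus only if the realigned placement is stable, well supported and consistent with those sites. Otherwise, report Comamonadaceae, noting the database label.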